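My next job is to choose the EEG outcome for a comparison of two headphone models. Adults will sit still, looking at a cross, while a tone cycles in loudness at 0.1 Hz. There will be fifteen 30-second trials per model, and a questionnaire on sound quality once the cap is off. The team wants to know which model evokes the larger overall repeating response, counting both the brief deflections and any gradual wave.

My first thought is to sum the fundamental and its harmonics. That can mislead when listeners rate loudness continuously and the target is the slow response, since rating adds weak harmonic activity that the sum would count as slow following. Here, though, people only sit and listen during the recording, and give their opinions afterward. The team also wants the entire repeating waveform. Brief deflections that recur each cycle put much of their energy into harmonics, so those frequencies belong in the answer.

I'll use the ordinary analysis, then. For each person and headphone model, I'll average the trials and take the amplitude spectrum. At 0.1 Hz and each harmonic in a range fixed beforehand, I'll subtract the mean amplitude of the two adjacent bins, and then add up the corrected values. The electrodes and the frequency range will be the same for both models.

The recording schedule can stay as it is. I'll enter summed amplitude as the outcome and compare the headphones with a paired test.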